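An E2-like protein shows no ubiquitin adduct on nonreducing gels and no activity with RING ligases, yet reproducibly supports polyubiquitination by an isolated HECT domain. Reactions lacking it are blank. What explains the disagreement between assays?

The HECT result may not reflect E2 activity at all. A protein that cannot be charged can sometimes support polyubiquitination by a truncated HECT ligase, which would fit both negative assays. Your blank does not exclude this, because omitting the protein removes its physical presence as well as its chemistry. The mechanism, and how many HECT domains do this, are uncertain.

Alternatively, it is a real E2 whose thioester is too scarce or labile to see, and which transfers ubiquitin to cysteine but poorly to lysine. A HECT domain accepts ubiquitin on its own cysteine, so even slight charging can accumulate as stable chains, whereas RING ligases need the E2 to transfer directly to lysine. UBE2L3 shows this selectivity, although it charges visibly, so the missing adduct needs its own explanation.

The quickest discriminator is to mutate the predicted catalytic cysteine, if it has one, to alanine, confirm folding, and repeat the HECT reaction at equal concentration. If activity disappears, repeat charging with about 0.5 µM E1, no reducing agent and fluorescent ubiquitin, sampling from 30 seconds to 10 minutes. Quench in mildly acidic nonreducing buffer, do not boil, and run a Bis-Tris gel with UBE2L3 alongside. If nothing appears, a cysteine-to-serine mutant may trap a more stable oxyester.

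If the alanine mutant still works, this assay cannot establish transfer. Rule out a contaminating E2, especially if the protein came from eukaryotic cells or shared columns. Test a mock purification and check whether activity tracks the protein through gel filtration. If it does, confirm dependence on E1, ATP and the HECT cysteine, then compare wild type and mutant at shorter times, at lower concentrations or with full-length ligase.

Call it an active E2 only once it forms a thioester and the chains require its cysteine.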